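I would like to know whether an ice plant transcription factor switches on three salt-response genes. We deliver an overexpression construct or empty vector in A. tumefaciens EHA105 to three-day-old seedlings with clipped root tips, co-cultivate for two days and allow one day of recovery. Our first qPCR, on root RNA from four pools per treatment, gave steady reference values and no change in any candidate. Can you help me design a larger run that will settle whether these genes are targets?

Change the tissue before adding replicates. Your comparison tests the factor only if the sampled cells make it. With EHA105, young ice plant seedlings express chiefly in their cotyledons, while roots give no detectable GUS stain. Clipping helps transformation without directing it to the cut, so your flat result may simply compare two sets of roots that both lack the transgene product.

1. Keep the seedling age and the clipping. Induce both cultures in acidic AB-MES with 200 µM acetosyringone, and keep your present schedule.
2. Include extra seedlings that receive intron-containing GUS, preferably with the same promoter and strain. The intron prevents bacteria from making the enzyme. Stain them whole to verify the expressing organ, since the pattern rests on limited evidence and staining can miss weak expression.
3. At the end of recovery, collect only cotyledons from both treatments, blotting and freezing them immediately. Including the rest of the seedling would probably weaken any difference.
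4. Divide the tissue mass you need by the mass of a spare cotyledon pair to get the number of seedlings per pool. Stay within the column's limit and prepare independent pools. About three in four seedlings should contribute expressing cotyledons, although your own staining counts are a better guide.
5. Measure the transgene first, with a plant reference, no-RT reactions and a plasmid control. If only the reference amplifies from the cDNA, consult the stained seedlings to see whether delivery failed.
6. Once the transgene is confirmed, compare the normalized candidate levels with those in empty-vector cotyledons.

Interpret small changes cautiously, because a positive cotyledon may contain few expressing cells. The answer will also apply only to cotyledons. If you need it for roots, try A. rhizogenes A4 or A8196 and harvest one to two days after co-cultivation. Support for that route is weaker, so verify it with the intron reporter.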